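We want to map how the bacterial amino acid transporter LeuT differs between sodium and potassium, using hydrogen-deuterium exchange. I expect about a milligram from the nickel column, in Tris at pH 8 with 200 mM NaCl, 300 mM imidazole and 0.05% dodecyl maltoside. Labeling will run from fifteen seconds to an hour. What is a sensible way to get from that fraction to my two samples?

Your choice determines whether the elution chemicals accompany the protein into both conditions. People often allow this because the treatment seems even-handed. Yet you are changing the protein's state on purpose, and that may also change how it responds to everything else in the tube. Any unequal response becomes part of the difference you report.

With a tenfold dilution, LeuT would equilibrate in 30 mM imidazole, and the potassium sample would also hold 20 mM sodium. If imidazole increased exchange only in potassium, you would see flexibility that the ion alone doesn't cause, or miss real protection.

That is how its relative, the human serotonin transporter, behaves in detergent. Imidazole raises uptake in regions including transmembrane helices 10 and 12 in K+, but not appreciably in Na+, so identical carryover leaves a bias. Nobody knows why, and one protein can't tell us whether LeuT will follow suit.

I would run half the fraction through size exclusion into each target buffer, with identical detergent and any lipids, and check that the protein still binds leucine under your usual assay conditions. If you want to use plain dilution later, first add imidazole back to portions of both samples, at matched pH and at the levels expected during equilibration and labeling. The K+ minus Na+ difference should be unchanged within replicate error if imidazole causes no bias. Include both ions in that test, because a sodium control alone can look perfectly clean.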